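What else leaves when something unwanted is washed away? Chemists remove fat from tissue extracts by shaking them with hexane and watery methanol, then discarding the hexane. Phospholipids stay, but ceramides partly leave, increasingly so with more water, probably because water makes methanol a poorer solvent for them.

Any separation can bias a mixture in this way if the wanted components differ in the property that it sorts by.

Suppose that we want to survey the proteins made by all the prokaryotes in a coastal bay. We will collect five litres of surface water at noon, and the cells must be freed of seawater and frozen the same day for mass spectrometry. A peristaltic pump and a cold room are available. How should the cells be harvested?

Seawater is the unwanted material here, and filtration is the obvious way to shed it. Size then does the sorting that solubility did, with the smallest cells leaving as the ceramides do. Their proteins would be underrepresented, and their owners judged less important than they are.

A standard 0.22 µm membrane commonly passes about a tenth of coastal prokaryotes, 9-15% for polyethersulfone. Being tiny, they probably hold a smaller share of the protein, but they are disproportionately Pelagibacterales, small Actinobacteriota and Marine Group II archaea. Harvest on 0.22 µm and 0.1 µm filters in series, and extract both. Count the input and both filtrates, including dim cells, since some bacteria pass even the finer filter.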